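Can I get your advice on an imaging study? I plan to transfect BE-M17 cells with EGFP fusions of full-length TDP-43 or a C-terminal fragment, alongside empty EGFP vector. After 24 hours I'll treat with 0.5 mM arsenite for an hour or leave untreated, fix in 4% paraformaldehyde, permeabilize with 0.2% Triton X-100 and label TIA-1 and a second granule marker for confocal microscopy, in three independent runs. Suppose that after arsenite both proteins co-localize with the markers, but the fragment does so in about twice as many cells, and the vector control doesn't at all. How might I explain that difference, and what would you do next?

The likeliest explanation is that the fragment is more available to stress granules. C-terminal fragments lack the nuclear localization signal but keep the low-complexity domain that promotes condensation, while full-length TDP-43 stays mostly nuclear. The negative vector control argues against EGFP driving recruitment, and two markers support these being stress granules.

Next, I'd test full-length TDP-43 with a mutated nuclear localization signal. If it matches the fragment, cytoplasmic access largely explains the difference. Score granule-positive cells blind at comparable EGFP intensities, and use your untreated cells to see whether fragment puncta precede stress. Then wash out the arsenite to learn whether those puncta dissolve or persist as aggregates.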